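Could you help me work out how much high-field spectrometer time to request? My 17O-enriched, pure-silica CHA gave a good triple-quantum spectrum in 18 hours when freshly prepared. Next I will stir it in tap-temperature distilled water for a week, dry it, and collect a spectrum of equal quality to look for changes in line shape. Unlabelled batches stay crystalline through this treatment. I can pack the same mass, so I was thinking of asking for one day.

Budget about three days. Although pure-silica CHA is hydrophobic, it can trade up to roughly half its framework oxygen with water during a stirred week while remaining crystalline. Having no detectable silanols would not protect it. If a fraction f exchanges, the signal falls to 1 − f and the required time rises by 1/(1 − f)². With f = 0.5, your 18 hours become 72. This loss is estimated from uptake, so before booking, put a small portion through identical stirring and drying. Measure its short-flip-angle 17O intensity per milligram relative to untreated material, and use that ratio as 1 − f.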